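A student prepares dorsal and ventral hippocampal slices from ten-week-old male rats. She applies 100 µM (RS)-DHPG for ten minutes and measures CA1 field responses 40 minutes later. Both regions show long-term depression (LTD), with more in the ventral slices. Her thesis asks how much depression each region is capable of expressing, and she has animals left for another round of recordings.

**1. Do her recordings answer the thesis question?**

No. Although 100 µM nearly saturates receptor assays, it produces only around half the maximal LTD. With EC50 values of roughly 120 µM dorsally and 70 µM ventrally, both curves are still steep there, so her difference mixes sensitivity with capacity.

**2. What should she do with the remaining animals?**

She should test vehicle, 10, 30, 100, 300 and 1,000 µM in separate, consistently cut slices, adding 3 mM dorsally. If limited to one dose, she should choose 1 mM. With the full series, she fits LTD = maximum × C^h / (EC50^h + C^h), with concentration C and a free Hill slope h. Extra sum-of-squares F tests then compare the regions' maxima and EC50 values separately.

**3. When may she call a response maximal?**

The two highest concentrations must give similar LTD, and the fitted plateau must be well constrained. This matters because the expected values have little replication. She should also verify that millimolar DHPG leaves fibre volleys stable and that combined mGlu1 and mGlu5 antagonists prevent its effect.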